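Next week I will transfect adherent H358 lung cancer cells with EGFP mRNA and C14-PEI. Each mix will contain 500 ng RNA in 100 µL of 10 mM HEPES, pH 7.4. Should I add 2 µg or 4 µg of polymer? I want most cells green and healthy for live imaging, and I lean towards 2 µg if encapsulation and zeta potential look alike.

Those readings will look alike, with nearly complete encapsulation and about +40 mV, but 2 µg produces micron-sized aggregates that cost viability while making cells much brighter. Check diameter and survival to tell the preparations apart. With 4 µg, expect particles near 300 nm and viability above 80%. Fluorescence will be about eightfold weaker or more, although almost every cell will be green. Keeping 2 µg and mixing at pH 5.4 also gives small, tolerated particles, but dims the signal further. Add 4 µg and let the mixture stand for 1 hour at room temperature.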